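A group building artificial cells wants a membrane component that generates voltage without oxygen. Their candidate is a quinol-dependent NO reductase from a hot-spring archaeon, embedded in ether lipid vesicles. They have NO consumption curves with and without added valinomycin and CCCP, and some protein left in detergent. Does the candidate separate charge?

Let v be the rate without a gradient. If an opposing gradient slows turnover R-fold, sealed vesicles run at v/R.

An uncoupling treatment removes that restraint but also multiplies the enzyme's intrinsic activity by f. Treated vesicles run at fv, so:

Observed ratio = fv / (v/R) = fR.

Valinomycin can inhibit such reductases directly. Supposing f = 2/3 and R = 1.5, the stimulation vanishes entirely. Adding CCCP on top leaves that inhibition in place.

Separating the factors requires a condition where R = 1, and detergent provides it. There, f = rate with ionophore / rate with solvent. Measure it for each compound and the mixture under working conditions, since sensitivity cannot be assumed across species. Because f may differ in membranes, dividing by it is only approximate. Instead, treat fresh vesicles solely with a protonophore whose f is near 1.

Finally, v cancels only at equal NO concentrations, and excess NO can depress the uncoupled rate disproportionately. Therefore compare separate traces at one low concentration, around 5–10 µM. A ratio reproducibly above 1 supports charge separation once donor-generated gradients are excluded.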